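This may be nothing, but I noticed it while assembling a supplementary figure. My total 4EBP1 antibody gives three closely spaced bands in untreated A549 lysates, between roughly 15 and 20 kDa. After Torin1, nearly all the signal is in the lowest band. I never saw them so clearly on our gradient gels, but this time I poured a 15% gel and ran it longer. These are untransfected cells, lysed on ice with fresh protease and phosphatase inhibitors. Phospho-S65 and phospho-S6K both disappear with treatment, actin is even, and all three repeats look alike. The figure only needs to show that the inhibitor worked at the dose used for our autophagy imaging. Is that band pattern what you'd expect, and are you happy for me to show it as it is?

Yes, that is the expected pattern, and I'd show it as it is. The three bands are differently phosphorylated forms of 4EBP1, conventionally called alpha, beta and gamma from bottom to top. Torin1 blocks their phosphorylation by mTORC1, so the signal collapses into the fastest band. Your longer run on a 15% gel simply resolved them better.

With phospho-S65 and phospho-S6K gone, even actin and three matching repeats, you have good evidence that the inhibitor worked. Keep all three bands in the crop, mark the molecular weights, and give the dose and treatment time in the legend. You could add: "The shift of total 4EBP1 to a faster-migrating form reflects dephosphorylation."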